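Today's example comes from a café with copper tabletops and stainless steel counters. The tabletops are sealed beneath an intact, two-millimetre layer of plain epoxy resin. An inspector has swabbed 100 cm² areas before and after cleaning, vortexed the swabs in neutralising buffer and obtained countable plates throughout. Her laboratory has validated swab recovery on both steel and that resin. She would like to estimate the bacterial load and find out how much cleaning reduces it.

When you hear copper and swabs together, you should stop and ask what the bacteria were touching. On the bare metal, a contact plate can grow a hundred to a thousand times more colonies than a swab. We think that copper injures cells, which can then recover on gel but cannot survive being rubbed off and shaken into liquid. In that setting, a recovery figure borrowed from an inert surface would be badly misleading.

Now look at these tables. The bacteria are sitting on two millimetres of unbroken resin. They never meet the metal, so there is no copper injury to worry about, and the inspector already knows her recovery from the surface that she actually sampled.

She can therefore proceed in the ordinary way. She divides each colony count by the fraction of liquid plated, by the validated recovery fraction and by the area. For each surface type, she subtracts the mean log10 load after cleaning from the mean log10 load before it. She needs no additional contact plates and no special correction for copper.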